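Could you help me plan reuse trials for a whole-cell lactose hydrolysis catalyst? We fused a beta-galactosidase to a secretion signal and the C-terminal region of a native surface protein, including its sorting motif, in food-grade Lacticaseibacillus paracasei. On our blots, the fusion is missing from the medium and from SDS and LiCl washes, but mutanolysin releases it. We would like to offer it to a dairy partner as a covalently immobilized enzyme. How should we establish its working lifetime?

Establish the attachment first, because your product description depends on it. A protein that is merely trapped or tightly bound can give those same blots without any sortase, and it might leach under process conditions.

1. Build the same fusion with a disrupted sorting motif. Include cells without the fusion to check the antibody.
2. Collect medium from each strain. Expose separate cell portions to buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), and mutanolysin in 0.5 M sucrose with protease inhibitors.
3. Match loading by optical density times culture volume, and verify that the washes extract a known non-covalent binder.
4. Look for mutant protein moving into the medium or washes. That supports motif-dependent anchoring even if plenty remains in the digest. If the strains look alike, test retention on purified walls boiled in SDS.
5. To demonstrate the bond itself, identify the peptidoglycan-linked peptide by mass spectrometry.

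Then run repeated batches, measuring retained activity and released enzyme after each. Meanwhile, tell your partner that the enzyme is tightly wall-associated.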